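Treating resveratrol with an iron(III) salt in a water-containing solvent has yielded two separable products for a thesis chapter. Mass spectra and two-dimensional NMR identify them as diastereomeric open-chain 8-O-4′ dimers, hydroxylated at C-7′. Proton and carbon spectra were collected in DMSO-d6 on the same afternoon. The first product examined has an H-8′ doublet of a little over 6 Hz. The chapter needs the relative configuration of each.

Calling that product threo because its splitting approaches 7–9 Hz would be a guess, since erythro gives practically the same splitting here.

To see how, start with the dependence of coupling on dihedral angle. Rapidly interconverting conformers give J(observed) = Σ pᵢJᵢ, where pᵢ is each conformer's population and Jᵢ is its coupling. Diastereomers are distinguishable only when these averages differ. Such averaging probably explains their coincidence in DMSO-d6, though this is unproven. ROE correlations, which are also averaged, fail too.

Carbon shifts depend on the wider chemical environment and retain a small, empirical difference. Locate C-7′ and C-8′ by HSQC and HMBC, then calculate Δδ = δ(first product) − δ(second product) for each under identical conditions. If both differences are positive, typically by 0.5–1 ppm, the first product is provisionally threo. If both are negative, it is erythro.

Because solvent can alter the populations, remeasure both H-8′ doublets in acetone-d6. Threo should give about 7.0 Hz and erythro about 5.8 Hz. Precedent for this check is slim, so keep the assignment tentative unless both criteria agree.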